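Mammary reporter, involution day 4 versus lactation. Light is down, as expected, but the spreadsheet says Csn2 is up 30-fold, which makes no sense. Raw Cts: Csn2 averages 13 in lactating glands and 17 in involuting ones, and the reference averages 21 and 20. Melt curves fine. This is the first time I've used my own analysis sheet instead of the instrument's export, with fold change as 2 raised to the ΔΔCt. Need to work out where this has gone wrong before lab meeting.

You've dropped the minus sign: fold change is 2^(−ΔΔCt), so Csn2 is actually down about 32-fold, in agreement with the light.

- Taking Csn2 minus reference, ΔCt is 13 − 21 = −8 in lactation and 17 − 20 = −3 in involution.
- ΔΔCt, involution minus lactation, is +5.
- Your sheet calculates 2^5 = 32, when it should give 2^(−5) = 0.031, or about 3% of the lactating level.

Fix the formula, check it against the instrument's export, and recalculate any other genes in the sheet, since they'll be inverted too. The reference's one-cycle shift could reflect less dilution by milk transcripts, and Csn2 is down 16-fold even without normalizing. For lab meeting, plot log2 fold change (−ΔΔCt) for each mouse.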